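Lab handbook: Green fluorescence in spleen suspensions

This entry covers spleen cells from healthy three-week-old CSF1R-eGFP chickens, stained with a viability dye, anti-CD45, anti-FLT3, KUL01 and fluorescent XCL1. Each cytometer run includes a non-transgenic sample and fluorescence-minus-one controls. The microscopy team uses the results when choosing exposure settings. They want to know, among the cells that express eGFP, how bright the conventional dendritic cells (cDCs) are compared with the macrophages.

Gating on eGFP first causes an undercount when the goal is total cDCs, because around a fifth of them have little or no reporter signal. This request concerns only cells that express eGFP, so the usual eGFP-first order is correct.

1. Select leukocytes broadly by scatter, then singlets, because doublets combine the fluorescence of two cells.
2. Retain live CD45-positive events, because dead cells can bind XCL1 without its receptor.
3. Gate eGFP-positive cells against the non-transgenic sample. Include dim positives, because trimming them would inflate the measured brightness.
4. Within that gate, identify cDCs as the distinct FLT3-high cluster that binds XCL1 above its fluorescence-minus-one control. Weak FLT3 staining is insufficient, because macrophage-like cells show it too.
5. Identify macrophages as FLT3-negative and KUL01-positive, so that the two groups cannot overlap.
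6. Compare median eGFP intensities within each bird at the same detector settings, so that they share a scale. Expect the cDCs to be dimmer.
7. Label the results "eGFP-positive cDCs" and "eGFP-positive macrophages", so that readers know which cells were measured.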